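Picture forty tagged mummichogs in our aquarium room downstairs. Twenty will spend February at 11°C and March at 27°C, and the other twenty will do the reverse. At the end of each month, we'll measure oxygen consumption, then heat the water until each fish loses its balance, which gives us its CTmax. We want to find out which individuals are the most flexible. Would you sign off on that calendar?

I'd change it. A killifish that was kept and tested warm can still show about an extra degree of CTmax, and reduced metabolism, a month into the cold. Earlier cold doesn't seem to linger that way. So our warm starters would look less flexible in tolerance and more flexible in metabolism, and nothing in the other group cancels that.

Start them all cold. If you insist on both orders, give the warm starters six to eight cold weeks, then estimate the order difference at each temperature. That duration is an educated guess, so check for a plateau in spare fish.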